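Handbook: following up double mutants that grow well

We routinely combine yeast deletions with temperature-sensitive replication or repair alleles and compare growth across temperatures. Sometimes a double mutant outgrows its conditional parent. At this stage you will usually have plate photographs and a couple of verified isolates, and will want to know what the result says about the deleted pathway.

1. Use the isolates you scored. Rebuilding settles little, because each new strain can acquire its own suppressor.
2. Shift them from permissive to restrictive temperature, alongside wild type and parent, until the parent's mutant protein is depleted. Cool cultures can hide differences.
3. Immunoblot with a loading control, because regaining an unstable protein can explain the growth.
4. If protein is restored, report that and make no pathway claim, since the shortage has been relieved.
5. Whatever the result, backcross and complement. Deletions can alter abundance themselves, and some suppressors are invisible on blots.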